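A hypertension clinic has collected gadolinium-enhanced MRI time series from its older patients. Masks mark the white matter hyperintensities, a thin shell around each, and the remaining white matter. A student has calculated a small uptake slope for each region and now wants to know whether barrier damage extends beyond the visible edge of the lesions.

Compare the slopes both with and without plasma volume (vp) as a covariate, and report vp too. The reason follows from vessel geometry.

Suppose a unit of tissue contains vessels of total length L and radius r. Their surface is S = 2πrL. Contrast crosses it with permeability P, so the Patlak slope is approximately PS = 2πrLP. Extra vessel wall thus raises the slope without any damage.

The intercept is vp = πr²L(1 − haematocrit). Substituting gives PS = 2P·vp/[r(1 − haematocrit)]. At equal vp and haematocrit, slopes therefore reflect P/r. If a lesion has fewer vessels, each twice as wide and twice as permeable, its adjusted slope can look normal.

In practice, exclude cerebrospinal fluid and estimate both parameters from region-averaged curves. Plot PS against vp to check for overlap and roughly parallel, straight trends. Fit `mmrm(PS ~ region + vp + us(region | id), data = d)`, repeat without vp, and give both sets of contrasts with confidence intervals. A surviving increase suggests leakier walls, while a vanishing one cannot exclude them.

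Whether lesions and shells have higher or lower vp varies between laboratories, so establish each direction in these patients.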